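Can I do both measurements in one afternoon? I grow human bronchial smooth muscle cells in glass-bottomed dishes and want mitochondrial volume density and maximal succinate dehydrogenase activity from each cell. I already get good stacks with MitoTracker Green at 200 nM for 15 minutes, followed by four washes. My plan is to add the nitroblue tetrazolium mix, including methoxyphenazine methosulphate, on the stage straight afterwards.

Switch to matrix-targeted GFP and label three days ahead. Your MitoTracker loading can slow the very reaction you want to measure, and extra washes or the methoxyphenazine carrier won't protect it. Give CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C, rinse with PBS and withdraw serum for 48 hours. Then image and assay as planned. Expect higher volume densities, so don't mix in your old stacks. GFP doesn't detectably change activity, but the evidence is limited, so compare 20–30 labelled, imaged cells with 20–30 unlabelled ones.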